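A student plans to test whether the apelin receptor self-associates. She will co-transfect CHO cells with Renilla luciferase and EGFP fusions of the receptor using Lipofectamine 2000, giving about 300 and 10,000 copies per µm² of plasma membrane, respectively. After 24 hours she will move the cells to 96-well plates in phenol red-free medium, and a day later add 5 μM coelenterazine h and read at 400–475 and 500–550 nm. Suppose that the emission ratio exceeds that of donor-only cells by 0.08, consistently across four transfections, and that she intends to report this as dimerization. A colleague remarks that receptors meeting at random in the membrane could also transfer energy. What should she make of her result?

A reproducible rise over donor-only cells indicates energy transfer, which suggests dimers. However, at 10,000 acceptors per µm², a randomly placed donor's nearest acceptor is on average roughly 5 nm away, comparable to the Förster distance. Crowding alone could therefore plausibly give 0.08, and would do so in every transfection.

The colleague is right, and the result neither establishes nor excludes dimerization. She should reduce expression greatly, titrate acceptor against constant donor, and compare an unrelated membrane protein at matched density. A saturating signal well above that control, persisting at low density, would support self-association. For now she can report only proximity in a crowded membrane.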